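Anything tested only against its absence collects credit for what its generic bulk does. Today's reading had a good example. Short DNA packaged in branched polyethylenimine can lower secretion of a viral antigen from liver-derived cells whatever its sequence, possibly by hindering particle assembly or release. Carrier alone does nothing, so that respectable control makes the drop look like targeted knockdown.

Next I have a protocol to approve.

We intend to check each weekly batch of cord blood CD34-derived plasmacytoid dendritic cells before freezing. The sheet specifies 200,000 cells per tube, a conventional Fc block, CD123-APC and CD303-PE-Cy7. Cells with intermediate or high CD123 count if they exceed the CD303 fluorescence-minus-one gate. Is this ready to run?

Our minus-one tube resembles carrier alone, since it contains everything except the material that could misbehave. As DNA can act without matching a target, the conjugate can bind without finding CD303. We could label vials with several times their real content.

So it isn't ready. In these cultures, CD123-intermediate cells can owe most of their CD303 signal to nonspecific binding, with CD64 the probable culprit, and conventional blocking can fail to stop it.

I'll specify human IgG plus TruStain FcX, a pairing that removes nearly all that signal and spares CD123-high cells. We'll start at 2.5 µL each in 50 µL, for 15 minutes at room temperature, without a wash. Given the tandem dye, we'll also try IgG with monocyte blocker. Batch counts will include only CD123-high cells still positive after blocking.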